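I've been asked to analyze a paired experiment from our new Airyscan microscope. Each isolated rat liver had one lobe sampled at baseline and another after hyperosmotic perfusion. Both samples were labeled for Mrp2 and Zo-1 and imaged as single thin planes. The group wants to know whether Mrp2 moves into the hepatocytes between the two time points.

The usual inside/total fraction counts the canalicular center, which can be microvilli or empty space in a thin plane. That probably weakens it, and pairing won't remove the ambiguity. I'll omit the center and use crossings with two distinct, equally bright Zo-1 peaks. Pooling both sides, I'll divide Mrp2 in 0.5 µm windows centered on those peaks by Mrp2 in the next 0.5 µm outward plus a deeper 1 µm window. A fall from each liver's baseline suggests retrieval. With this instrument being new, I'll try a known positive first.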